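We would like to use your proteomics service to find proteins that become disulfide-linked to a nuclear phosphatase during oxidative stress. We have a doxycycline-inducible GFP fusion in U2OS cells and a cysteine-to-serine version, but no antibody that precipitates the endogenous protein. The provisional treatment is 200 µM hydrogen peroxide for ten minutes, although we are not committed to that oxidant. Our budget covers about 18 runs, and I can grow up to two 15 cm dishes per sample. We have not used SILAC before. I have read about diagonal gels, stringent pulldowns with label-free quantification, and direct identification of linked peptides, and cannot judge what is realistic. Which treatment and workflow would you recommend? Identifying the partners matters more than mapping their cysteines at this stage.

I would use diamide for discovery, followed by a stringent GFP pulldown and label-free quantification. Diamide usually yields more disulfides than peroxide, which peroxiredoxins rapidly consume. First compare 250 and 500 µM for ten minutes with your peroxide treatment by non-reducing western, looking for DTT-sensitive upper bands. High-glucose medium may hide some peroxide-induced disulfides by fueling their reduction, so if you use it, also pilot cells grown and treated in 1 g/L glucose.

Use triplicates of wild type and mutant, each untreated or treated with diamide or peroxide, totaling 18 runs. If peroxide shows nothing in either medium, substitute GFP-only controls and extra replicates.

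Induce two dishes per sample to near-endogenous levels. Rinse and lyse with 40 mM N-ethylmaleimide, solubilize nuclei in 1% SDS, dilute tenfold and capture on GFP nanobody beads. Wash with 1 M NaCl and 4 M urea.

Prioritize hits requiring both oxidant and cysteine, then validate with peroxide. SILAC is unnecessary, diagonal gels are less sensitive, and linked peptides can wait.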